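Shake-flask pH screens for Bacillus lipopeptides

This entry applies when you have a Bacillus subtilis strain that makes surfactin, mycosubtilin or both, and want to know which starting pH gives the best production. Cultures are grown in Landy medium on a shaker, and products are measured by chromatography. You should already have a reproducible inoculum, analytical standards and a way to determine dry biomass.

1. Buffer the whole series with 100 mM MOPS alone, using 20.9 g/L free acid. This choice matters most. MES seems the natural option at low pH, but at 100 mM it can reduce mycosubtilin about sixfold and sharply lower surfactin. Switching buffers can make acidity look harmful, and blending them risks suppressing every flask. Slightly greater drift is the smaller problem.

2. Adjust the complete medium at growth temperature, because buffer pH changes with temperature, and filter-sterilize it. Prepare triplicates, including pH 6.5 and an unbuffered control. Treat 6.5 as a promising starting point whose merit you still need to confirm.

3. Identify weak buffering. Capacity is 2.303 × C × f × (1 − f), with C the concentration and f = 1/(1 + 10^(pKa − pH)). Taking the pKa as 7.2 gives about 13 mM per pH unit at 6.0 and 55 at 7.0. Expect more acidification from 6.0, and use a titrated reactor, which needs neither buffer, if that value must hold.

4. Check any alternative buffer against MOPS at an identical starting pH. If titers differ, grow pH-controlled cultures with and without it to distinguish inhibition from drift.

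5. Measure pH, biomass and each product about every 12 hours for at least 72 hours, and longer while titers increase. Most surfactin may appear after 48 hours, whereas mycosubtilin can disappear in part during stationary phase. A single endpoint can misrepresent either.

6. Select pH and harvest time as a pair. Weigh titer, product ratio and product per gram of dry biomass per hour, and inspect the pH curves before crediting the starting value. Normal growth with less product than the unbuffered control points toward the buffer.

Support for this guidance is confined to one strain and medium, and the inhibitor could be MES or an impurity. Blends, weaker MES and MOPS at 6.0 or 7.5 remain untested. Repeat step 4 for new strains or products.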